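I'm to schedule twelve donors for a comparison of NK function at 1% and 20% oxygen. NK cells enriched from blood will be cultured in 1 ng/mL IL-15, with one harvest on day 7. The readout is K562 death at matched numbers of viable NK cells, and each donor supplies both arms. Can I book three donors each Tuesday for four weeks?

Week-to-week variation is the obvious worry, but each donor's arms run together and will be compared as a pair.

The single late harvest catches my eye, since a short-lived effect can expire during the wait. A bacterial pigment precursor, for instance, can be nearly gone once the broth is dark, probably through oxidation. NK flow markers in whole PBMC cultures have this trouble: they are suppressed on day 3, but by day 7 degranulation has evened out and IFN-γ has reversed, apparently as dividing controls lose output.

For that to spoil my schedule, the deficit I'm measuring would have to fade. I'm measuring target death, and under these conditions killing remains impaired on day 7.

I'll book the four Tuesdays, harvest each set a week after seeding, run the challenge at the assigned oxygen levels, and analyse killing as twelve paired comparisons.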